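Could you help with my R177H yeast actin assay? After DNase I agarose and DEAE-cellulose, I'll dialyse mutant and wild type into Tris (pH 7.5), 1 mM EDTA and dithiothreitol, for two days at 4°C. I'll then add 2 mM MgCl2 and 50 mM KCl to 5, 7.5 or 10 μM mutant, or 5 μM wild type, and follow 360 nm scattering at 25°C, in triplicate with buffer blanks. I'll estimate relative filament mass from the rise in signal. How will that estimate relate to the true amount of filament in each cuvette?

Let's start with what the detector sees. Scattering at 360 nm responds to large particles, weighted by their size and shape. It tracks filament mass when we have similar, long, unbundled filaments, but clumps of denatured protein can scatter just as strongly, or much more.

So what are we putting in the cuvette? Monomeric actin stays folded by holding a nucleotide and a tightly bound Ca2+ or Mg2+. Our dialysis buffer has neither, and its EDTA strips the cation. The nucleotide then dissociates quickly and dialyses away, leaving actin that unfolds essentially irreversibly. Could the cold save us? It slows unfolding, but we'd need most of the protein to survive two days without either ligand or a stabiliser such as concentrated sucrose. That is very unlikely even for wild type, and R177H, near the nucleotide cleft, may fare worse.

Now imagine we have no filaments at all. Adding MgCl2 and KCl screens charges and can aggregate the denatured actin. We could still see a reproducible rise that grows with concentration and differs between mutant and wild type. Buffer blanks wouldn't expose it, because they contain no protein.

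Our estimate will therefore bear no dependable relation to filament mass. We should expect little or no filament in any cuvette, with either a flat trace or a rise that mostly reports aggregation. Let's dialyse fresh protein into Tris with 0.2 mM ATP, 0.2 mM CaCl2 and dithiothreitol, without EDTA, then clarify it and use it promptly. We can confirm filaments by electron microscopy or phalloidin staining, checking for bundles before comparing amplitudes.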